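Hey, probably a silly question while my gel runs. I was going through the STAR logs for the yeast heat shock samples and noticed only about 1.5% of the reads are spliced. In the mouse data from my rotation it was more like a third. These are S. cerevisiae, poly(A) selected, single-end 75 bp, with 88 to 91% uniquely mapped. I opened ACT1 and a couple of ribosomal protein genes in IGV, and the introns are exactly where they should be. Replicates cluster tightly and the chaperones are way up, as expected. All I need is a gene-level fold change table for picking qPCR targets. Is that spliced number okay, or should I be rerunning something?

That number is fine, and there's nothing to rerun. Only about 5% of S. cerevisiae genes have an intron, usually just one near the 5' end, so few 75 bp reads cross a junction. Most mouse genes have many introns, which explains the much higher fraction there. Heat shock can lower your number further because it represses ribosomal protein genes, which supply most of the spliced reads in yeast.

With your mapping rate, correct introns, tight replicates and induced chaperones, I'd go straight to the table:

- Get raw gene counts from featureCounts, or from STAR's ReadsPerGene.out.tab files if you have them. Make sure the strand setting or column matches your library kit, which is usually reverse for dUTP preps.
- Run DESeq2 with the unshocked samples as the reference, after dropping genes that don't reach ten counts in at least one group's worth of samples. Export mean counts, shrunken log2 fold changes and adjusted p-values. If you already use edgeR, that's just as good.
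- Shortlist genes with an adjusted p-value below 0.05, at least a twofold change and a few hundred normalized counts in the higher condition. Include some moderate responders and a repressed gene or two, with HSP26 or HSP104 as a positive control.

For the qPCR, choose two or three reference genes that stay flat in your own data. ALG9, TAF10 and UBC6 are common candidates, and I wouldn't assume ACT1 holds steady under heat shock. Check primer specificity for close paralogs such as SSA1 and SSA2 or HSP82 and HSC82, and aim for products of 80 to 150 bp with 90 to 110% efficiency.

The scarcity of introns does matter at the bench, because you usually can't design primers across a junction to exclude genomic DNA. Treat the RNA with DNase and include no-RT controls, which should be blank or come up at least five cycles after your samples.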